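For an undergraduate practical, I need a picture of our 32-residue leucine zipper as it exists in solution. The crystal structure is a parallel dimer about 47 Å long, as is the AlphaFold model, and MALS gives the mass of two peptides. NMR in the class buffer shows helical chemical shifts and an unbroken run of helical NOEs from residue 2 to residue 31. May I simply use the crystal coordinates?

Yes, use them. A matching crystal, prediction and mass can mislead when the chains might instead bend into hairpins and form a shorter four-helix dimer, and that possibility calls for measuring length and thickness by X-ray scattering. A hairpin needs a turn, however, and your NMR data show continuous helix through essentially the whole peptide in solution. The ordinary two-stranded reading therefore stands. Display both chains as ribbons, show the core leucines as sticks, and caption the picture as a crystal structure consistent with the solution mass and NMR data.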